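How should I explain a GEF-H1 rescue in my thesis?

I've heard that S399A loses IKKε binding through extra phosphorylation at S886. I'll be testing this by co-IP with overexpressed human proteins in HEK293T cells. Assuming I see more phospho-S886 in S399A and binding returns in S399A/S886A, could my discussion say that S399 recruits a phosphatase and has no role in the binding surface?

Both claims go beyond those results. You can state firmly that S399A raises inhibitory S886 phosphorylation, that this accounts for at least part of the lost binding, and that S399 is not essential for the interaction.

Phosphatase recruitment is one possible reason for the rise. S399 might instead keep a kinase away, and your blots would look the same.

Rescue also doesn't exclude a role at the binding surface. S886A increases IKKε binding with S399 intact, so it could offset a weakened contact or altered fold. Run wild type, both singles and the double together, and normalize IKKε and phospho-S886 to precipitated GEF-H1. Compare the singles with wild type, but the double with S886A. Equal binding in that last pair points to regulation, while weaker binding in the double means S399 may still contribute.

If your expectations hold, write: “S399 is not essential for IKKε binding. Its replacement with alanine disrupts the interaction at least partly by increasing inhibitory phosphorylation at S886.”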